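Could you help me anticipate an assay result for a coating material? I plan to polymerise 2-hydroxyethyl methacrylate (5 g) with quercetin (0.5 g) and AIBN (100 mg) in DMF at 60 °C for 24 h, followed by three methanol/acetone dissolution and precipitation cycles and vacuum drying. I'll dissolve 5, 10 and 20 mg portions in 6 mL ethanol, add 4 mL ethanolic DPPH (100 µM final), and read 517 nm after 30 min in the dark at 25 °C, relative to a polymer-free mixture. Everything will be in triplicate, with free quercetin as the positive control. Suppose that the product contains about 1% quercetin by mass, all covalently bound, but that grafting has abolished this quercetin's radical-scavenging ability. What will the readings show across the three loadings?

DPPH loses its absorbance at 517 nm when it accepts a hydrogen atom or electron from a good donor. At 1% by mass, your portions supply 50, 100 and 200 µg of quercetin in 10 mL, or roughly 17, 33 and 66 µM. That much active quercetin would bleach much or nearly all of the 100 µM DPPH, but yours is inactive, and none is present free.

Could the backbone, at about a hundredfold excess by mass, bleach it instead? Poly(HEMA) offers only aliphatic alcohols, esters and ordinary C–H bonds, which are essentially unreactive towards DPPH under these conditions. Its hydroxyls amount to roughly 15 mM at most, against about 17 M of similar groups in the ethanol, which your reference also contains. Three reprecipitations should leave little monomer or initiator.

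All three loadings will therefore stay purple, with absorbances essentially equal to the polymer-free mixture. Expect scavenging within a few percent of zero and no meaningful dose trend, while the free quercetin control turns yellow.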